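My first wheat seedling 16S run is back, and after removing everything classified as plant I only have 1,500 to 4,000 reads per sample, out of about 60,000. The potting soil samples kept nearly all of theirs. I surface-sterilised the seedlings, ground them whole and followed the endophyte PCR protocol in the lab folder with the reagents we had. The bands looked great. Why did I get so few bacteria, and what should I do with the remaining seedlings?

Your primers most likely amplified wheat chloroplast and mitochondrial rRNA genes, which resemble bacterial 16S and vastly outnumber it in surface-sterilised seedlings. That explains the strong bands and why the soil was fine. Check which organelle dominates the discarded reads, and whether the protocol specified blockers, particular primers or a polymerase that you didn't have.

If your primer excludes chloroplast through a 3′ mismatch, proofreading enzymes such as Q5, Phusion or KAPA HiFi can remove that base. Use non-proofreading Taq, or order that primer with a phosphorothioate bond between its last two bases. Proofreading doesn't always defeat exclusion, so check that chloroplast reads fall.

Freeze the remaining seedlings at −80°C, sterilising any fresh ones first, and troubleshoot on your existing DNA. With 515F/806R, I'd add both plastid and mitochondrial PNA clamps, starting at about 0.75–1 µM each, with a 10-second step at 78°C before annealing. Check that the clamps match your host reads before ordering.

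The cheaper alternative is 799F/1193R with Taq, which largely avoids chloroplasts. Gel-purify the bacterial band away from the larger mitochondrial one, and rerun the soils with those primers if you want to compare them.

Sequence four to six extracts with blanks and a mock community before committing the rest. Expect fainter bands, since most of the original product was wheat. If host reads still dominate, extract roots separately from shoots, leaving out the seed, or sequence deeper.

Your current data may still show the dominant bacteria if the rarefaction curves level off. Compare them with an extraction blank, because reagent contaminants matter when bacteria are this scarce.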